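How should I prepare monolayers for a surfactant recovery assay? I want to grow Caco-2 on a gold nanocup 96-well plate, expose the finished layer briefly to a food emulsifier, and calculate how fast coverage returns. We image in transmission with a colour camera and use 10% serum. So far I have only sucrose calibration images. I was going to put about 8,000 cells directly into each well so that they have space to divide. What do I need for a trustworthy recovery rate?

You need a strong, stable signal before the exposure, so coat the gold with polyethyleneimine (PEI) and seed 20,000 cells per well. The sensor responds only to material close to its surface. On bare gold with serum, weak adhesion reduces that signal, and 5,000–10,000 cells leave it sparse. Your recovery percentages would rest on a small, noisy starting value. Positively charged PEI draws cells down and helps them spread, and for Caco-2 it tends to outperform poly-L-lysine and collagen IV too.

1. Pipette 50 µL of sterile 100 µg/mL PEI into the wells, including blanks, and leave it for two hours at 37°C.
2. Rinse twice with sterile water, because unbound PEI harms cells.
3. Equilibrate with warm medium and take a cell-free baseline now, since coating and medium both alter refractive index. Give emulsifier-containing medium its own blanks.
4. Exchange the medium for 100 µL of the same medium holding 20,000 cells, scaled if your well area differs.
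5. Acquire images every 15 minutes for 72 hours.
6. Pick the channel that responded most to your sucrose standards, which may well be red. Subtract the mean cell-free background from each pixel in every frame, and follow covered area and amplitude.
7. Expect a plateau near 72 hours. Check that coated blanks stayed flat, and confirm full coverage from the images or crystal violet in spare wells. Then apply the emulsifier and measure recovery against that plateau.

Experience with PEI varies between labs, so first compare coatings with bare gold and titrate both PEI and cell number. Keep the lowest concentration that saturates the signal with consistent replicates and healthy cells. The best density could be above 20,000. Include some collagen-coated wells, because PEI might mask detachment or bind a charged emulsifier. Finally, restored coverage does not prove restored tight junctions.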